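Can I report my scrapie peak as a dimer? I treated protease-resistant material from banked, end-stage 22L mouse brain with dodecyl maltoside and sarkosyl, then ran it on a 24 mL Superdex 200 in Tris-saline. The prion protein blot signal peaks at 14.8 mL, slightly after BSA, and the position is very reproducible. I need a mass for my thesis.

Most people would consult the calibration curve, then confirm by light scattering. Both can mislead, because prions probably stick to the column until trailing micelles release them, and those micelles can dominate scattering.

Instead, sediment your load and peak through sucrose velocity gradients, with and without detergent, beside size standards. Report the bound those standards support. Until then, write "size undetermined, probably large multimers". End-stage protease-resistant particles mostly span hundreds of kilodaltons to megadaltons, whereas early-infection or freshly amplified material can be mostly small. Results differ between labs, so test your own preparation.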